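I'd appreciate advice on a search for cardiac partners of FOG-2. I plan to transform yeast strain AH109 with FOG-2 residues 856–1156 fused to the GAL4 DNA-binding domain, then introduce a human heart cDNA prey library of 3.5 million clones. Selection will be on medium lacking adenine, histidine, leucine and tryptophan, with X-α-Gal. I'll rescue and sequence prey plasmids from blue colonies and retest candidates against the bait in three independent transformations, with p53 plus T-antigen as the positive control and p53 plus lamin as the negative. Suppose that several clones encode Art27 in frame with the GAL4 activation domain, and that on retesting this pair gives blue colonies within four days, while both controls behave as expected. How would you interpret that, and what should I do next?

Let's start with what a blue colony tells us. In AH109, it means that HIS3, ADE2 and MEL1 are all switched on, which is hard to explain by leaky histidine selection. Recovering several in-frame Art27 clones strengthens the case, especially if their insert ends differ, and retransformation makes a chance yeast mutation very unlikely.

Could our bait activate the reporters alone? The p53 controls cannot tell us, since neither contains FOG-2. But a bait strong enough to give blue colonies on this medium within four days would flood the screen with unrelated preys. If we see a modest number of colonies with Art27 recurring, that explanation is poor.

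We should also ask whether Art27 needs FOG-2 at all. Also called UXT, it is a small prefoldin-like transcriptional cofactor with many partners, so it might stick to the GAL4 DNA-binding domain or to baits generally. That would reproduce on every retest, and our controls leave it open. Still, it would have to drive all three reporters, including stringent ADE2, and a nuclear cofactor is a sensible partner for FOG-2. We can treat this as the less likely explanation and check it on one plate.

We should therefore read the result as a reproducible, probably real interaction between Art27 and FOG-2 residues 856–1156 in yeast, with binding in the heart still to be shown. Next, we pair Art27 with empty bait vector and with lamin, and FOG-2 with empty prey vector, expecting growth without leucine and tryptophan but none on full selection. We then co-immunoprecipitate the full-length proteins from mammalian cells, ideally following with endogenous cardiac proteins, and use a purified-protein pull-down to test direct binding. Finally, we can map the contact with truncations and ask whether Art27 alters FOG-2 repression of a GATA4-driven cardiac promoter.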